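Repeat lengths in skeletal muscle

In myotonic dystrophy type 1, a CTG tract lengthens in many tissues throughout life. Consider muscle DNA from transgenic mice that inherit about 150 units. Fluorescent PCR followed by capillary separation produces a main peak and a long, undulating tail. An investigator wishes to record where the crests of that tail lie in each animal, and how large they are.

A crest can be assigned to an animal only if it reappears in independent amplifications. Even 10,000 genomes may yield different crests in different tubes, perhaps because most long templates go uncopied. Direct evidence is scant and concerns CAG tracts, so each assay needs its own test.

The investigator therefore performs at least three to five PCRs per animal, normalizes each trace by total area, and fits Gaussians to the envelopes. Corresponding crests are listed with mean position, mean height, standard deviations and frequency of detection. Those that appear sporadically or vanish on averaging are marked as unconfirmed.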